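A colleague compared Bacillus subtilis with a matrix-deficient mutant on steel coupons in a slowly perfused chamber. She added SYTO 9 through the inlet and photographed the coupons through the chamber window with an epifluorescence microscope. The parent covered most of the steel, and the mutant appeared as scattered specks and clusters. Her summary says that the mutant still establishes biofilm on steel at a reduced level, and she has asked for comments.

The photographs cannot yet support that sentence. Slow perfusion can leave unattached cells resting on steel, and this dye also labels dead ones, so a mutant that barely adheres could appear moderately competent.

She should find, on spare parent coupons, a faster flow that sweeps off drifting cells until coverage stabilises, without peeling the film. Every coupon should receive that flow for the same time before imaging, followed by SYTO 9 and propidium iodide at the original rate. Only clusters that remain and are viable should count as biofilm.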